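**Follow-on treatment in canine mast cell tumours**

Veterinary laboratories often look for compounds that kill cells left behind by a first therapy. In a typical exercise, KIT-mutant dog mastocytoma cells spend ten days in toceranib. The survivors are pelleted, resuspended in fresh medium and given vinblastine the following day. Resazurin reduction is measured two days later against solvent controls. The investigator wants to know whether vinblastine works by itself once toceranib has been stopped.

Only one night separates the two treatments, and nothing shows that KIT restarted during it. Inhibition can outlast a medium change, leaving the solvent controls suppressed and the vinblastine wells exposed to an unintended combination. How often this happens in surviving cells is poorly documented, so each system needs its own check.

Immunoblot phosphorylated and total KIT at washing, dosing and readout, continuing to about two weeks. Express each sample as a phospho/total ratio. If W represents washed survivors, D survivors maintained on toceranib and P untreated parental cells, fractional recovery is (W − D)/(P − D). Downstream markers such as ERK are unsuitable because other receptors also activate them.

At the first time this fraction nears one, test vinblastine with and without toceranib, recording starting counts as well as relative viability. Retest toceranib tolerance too, since it declines off drug. Killing by vinblastine alone then supports independent action, whereas loss of both tolerance and sensitivity is inconclusive. Without verified KIT activity, report only sensitivity in toceranib-free medium, noting that suppression may persist.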